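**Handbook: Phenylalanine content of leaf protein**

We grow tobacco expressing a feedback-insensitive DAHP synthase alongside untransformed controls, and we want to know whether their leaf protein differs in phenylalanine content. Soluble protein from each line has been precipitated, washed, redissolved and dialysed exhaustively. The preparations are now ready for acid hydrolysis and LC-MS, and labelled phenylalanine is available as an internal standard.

Phenylalanine reads too high when a sample contains free arogenate, which acid converts to phenylalanine. Crude extracts of these plants would need pH 10 phase separation. However, washing and dialysis have removed small metabolites from this protein, so the standard procedure applies.

1. Add labelled phenylalanine to a known amount of protein, so that later losses are tracked.
2. Hydrolyse in acid as usual to release the bound residues.
3. Dry, redissolve and quantify against a calibration curve.
4. Report phenylalanine per milligram of protein, which makes the lines comparable.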